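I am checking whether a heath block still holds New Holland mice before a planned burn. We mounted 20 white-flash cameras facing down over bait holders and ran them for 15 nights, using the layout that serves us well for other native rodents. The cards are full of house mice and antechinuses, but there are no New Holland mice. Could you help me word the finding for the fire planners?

Before writing anything, find out how often this layout records New Holland mice where they are known to live. Your other animals show only that the cameras worked. Such cameras can photograph small mammals readily while largely missing a resident. For Julia Creek dunnarts, they can yield about a tenth of the nightly detections that box traps do. Results are mixed across labs and species, so check your own case.

If no matching data exist, alternate cameras and box traps on occupied heath, removing camera bait during trapping. For each method, divide independent detections by working trap-nights to get p, counting camera events only when ten minutes apart.

If all your cameras ran throughout, your chance of finding a resident population was P = 1 − (1 − p)^300. Recalculate with the Poisson confidence limits on the detection count, and remember that a sparse or patchy population makes P optimistic.

Give the planners P alongside the zero. If it is low, call the survey inconclusive, claim neither absence nor scarcity, and recommend whichever method detected the mice better.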